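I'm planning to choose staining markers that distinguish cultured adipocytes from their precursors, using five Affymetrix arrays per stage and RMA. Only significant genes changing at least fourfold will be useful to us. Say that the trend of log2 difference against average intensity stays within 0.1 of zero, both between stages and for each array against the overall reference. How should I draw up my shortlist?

Expression values can still carry an intensity-dependent skew after RMA, typically a small one in fold-change terms. It matters when you pursue subtle effects or select by significance alone. In that setting, you would fit each array's lowess trend on one shared group of rank-invariant probe sets and subtract it, sometimes changing the list drastically.

Your threshold is two log2 units, however, and your largest supposed departure is 0.1, or about 7%. That is a twentieth of the threshold on the log scale. It could nudge a borderline candidate across the line, but it cannot make an unchanged gene look several-fold different.

Run your usual moderated test between the two stages and adjust for multiple comparisons. Retain significant probe sets with an absolute log2 difference of at least 2, then sort them by effect size. For staining, favor genes that are well expressed in the positive stage and consistent across its five arrays. Take your markers from the top of that list, using the RMA values as they are.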